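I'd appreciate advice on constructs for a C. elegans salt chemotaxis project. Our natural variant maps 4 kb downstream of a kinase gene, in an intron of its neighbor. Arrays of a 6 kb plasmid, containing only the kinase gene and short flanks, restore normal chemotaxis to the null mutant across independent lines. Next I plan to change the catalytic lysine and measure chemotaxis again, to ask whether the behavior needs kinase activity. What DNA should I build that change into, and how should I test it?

Mapping reveals only where strains differ, so a mapped interval doesn't define how much DNA will rescue a mutant. That becomes a concern when a small construct fails despite convincing genetics. Social behavior in exp-1 mutants, for instance, is rescued by a 70 kb fosmid pair but not effectively by either clone. Faced with such a failure, you would compare one fosmid with a wider pair at equal dose.

Your 6 kb plasmid already restores the very behavior you want to measure. It supplies enough for this assay wherever the natural variant lies, so build on it.

Introduce the lysine substitution and sequence the insert. Inject the original and altered plasmids separately into the null strain, using the same concentration, marker and total DNA. Establish at least three independent lines of each, and assay them on the same days as wild-type and nontransgenic mutant animals. If the altered version fails, confirm that its protein is present before attributing the failure to lost activity. Go ahead and order the mutagenesis primers for your existing plasmid.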